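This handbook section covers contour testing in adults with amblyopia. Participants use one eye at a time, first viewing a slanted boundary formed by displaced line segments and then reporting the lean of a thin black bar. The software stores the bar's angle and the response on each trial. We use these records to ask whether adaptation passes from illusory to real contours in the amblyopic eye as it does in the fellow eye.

1. **Present the bar among lines copied from the adaptor.** Retain their direction, thickness, separation and luminance, along with the field and aperture. Join the segments into straight lines and set them halfway between the adapting positions. This is the critical step, because a blank test field changes the background and can suppress transfer, imitating a deficit.
2. **Add a version in which nothing touches the bar.** Allow a channel of about 0.5° for a 0.1° bar, and vary the line endings by up to 0.3°. This removes intersections without introducing another boundary.
3. **Run two unlike backgrounds at the same mean luminance.** Use blank gray and short lines at right angles to the inducers. Match their summed length to that in step 2, and jitter their placement so that spaces do not betray the angle. These conditions reveal what mismatch costs.
4. **Record baselines for each eye and background, and counterbalance adaptation blocks.** Fit P(clockwise) = 1/(1 + exp(−a(x − b))), where x is the angle. Subtract baseline b from adapted b to cancel additive biases caused by the pattern.
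5. **Compare like and unlike backgrounds within each eye.** Include bar-to-bar adaptation as a benchmark, expecting it to be much larger. Dividing gray-field transfer by it is no substitute, since the mismatch affects the numerator alone.
6. **Check visibility.** A lower a indicates that the lines hinder judgment. Where practical, use two backgrounds in every adaptor and test pairing. Similarity should strengthen both matching pairs, whereas salience should favor a vivid adaptor followed by a weak test.
7. **Pilot before changing contrast or polarity.** With real-bar adaptors, background matters near 0.3 Weber contrast but little near 1.0, while the benefit for illusory adaptors is known for black bars. Evidence is sparse and may not extend to amblyopia, so establish the effect's size in our participants.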